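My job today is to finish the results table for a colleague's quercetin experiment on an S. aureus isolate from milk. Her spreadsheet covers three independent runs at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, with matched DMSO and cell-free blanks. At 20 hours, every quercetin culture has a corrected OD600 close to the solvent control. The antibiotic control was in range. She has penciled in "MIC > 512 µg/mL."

A negative flavonol result needs a second look when it rests on one or two high doses. Some of these compounds stop S. aureus over a narrow range and let it grow again at two to four times the MIC, so a sparse test can miss their activity.

Here, though, she went from 2 to 512 in twofold steps and recorded every well. That covers the low concentrations where a window might sit and the higher ones that other flavonols need, with no dilution skipped. The bacteria grew throughout in every run. Her blanks account for quercetin's color, and the controls behaved. There is no untested dilution for me to go back for, so the ordinary reading is right.

Quercetin results vary between labs, and sometimes it gives no MIC at all. Anyone using another strain should run their own series, so I'll name the isolate and conditions in the caption.

I'm entering "MIC > 512 µg/mL," noting the tested range and the 20-hour reading, and sending her the finished table.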